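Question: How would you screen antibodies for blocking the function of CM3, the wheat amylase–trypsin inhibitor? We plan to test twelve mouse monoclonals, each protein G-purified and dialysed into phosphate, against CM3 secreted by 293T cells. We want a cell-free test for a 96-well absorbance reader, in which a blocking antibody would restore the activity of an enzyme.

Best answer: People will warn you about serum enzymes in hybridoma supernatants, but purifying the antibodies should take care of those.

Look instead at where your inhibitor comes from. A rescue experiment needs something to reverse, and a function established in tissue extracts may be missing from one polypeptide produced in unrelated cells. Absent partners, tags, added sugars and altered folding are all candidate reasons, with none established here. If you pick an enzyme from CM3's name, it will probably run at full speed in every well. All twelve antibodies would then look useless, including any real blockers.

CM3 from human cells reportedly leaves both α-amylase and trypsin uninhibited. So do 0.19, CM1 and CM3 from Pichia. What the human-cell protein does inhibit is α-glucosidase. That finding is not yet well confirmed, but it is the best basis for your screen.

Titrate CM3 alone against yeast α-glucosidase first. Use 50 µL of sample and 50 µL of enzyme at roughly 0.1 U/mL, pH 6.8. After 10–15 minutes at 37 °C, add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and watch 405 nm. Check that a mock purification does nothing. Then choose a CM3 dose on the rising part of the curve and premix it with each antibody, including antibody-only and irrelevant-antibody wells. Describe any hits specifically as blocking CM3's inhibition of α-glucosidase.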